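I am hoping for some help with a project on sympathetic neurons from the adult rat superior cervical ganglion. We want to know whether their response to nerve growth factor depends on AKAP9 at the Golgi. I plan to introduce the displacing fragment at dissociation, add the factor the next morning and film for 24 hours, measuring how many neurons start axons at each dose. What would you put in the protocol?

Filming fragment-expressing cells is the usual choice, but it risks confusing poor survival with a poor response. The fragment reduces long-term viability in cultured adult rat dorsal root ganglion neurons, where even overnight movies can be lost. Check for the same in your sympathetic cultures.

I would start with CRISPR knockout. As a starting recipe, nucleofect 0.5–1 µg each of BFP-marked Cas9 targeting AKAP9 and membrane GFP, staying within 2 µg total. Include a non-targeting guide at every growth factor dose. Stain spare coverslips for AKAP9 and GM130 at 48 hours and when filming begins, as early depletion cannot be assumed.

Take 20–50 ms exposures every 10–20 minutes. Score coded movies for initiation among living, initially axonless cells, count deaths separately at each dose, and keep tracking for another day.

This is the first thing to try, with no guarantee of better survival, since losing Golgi AKAP9 may itself be damaging. Limit the fragment to short assays in healthy cells, and interpret only doses at which depleted neurons survive like controls, confirming any defect with a second guide.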